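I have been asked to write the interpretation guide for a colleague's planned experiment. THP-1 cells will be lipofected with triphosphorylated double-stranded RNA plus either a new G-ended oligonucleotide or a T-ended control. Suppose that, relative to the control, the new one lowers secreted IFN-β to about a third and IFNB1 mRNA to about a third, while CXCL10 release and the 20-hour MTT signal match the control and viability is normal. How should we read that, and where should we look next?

A hasty reading would get the evidence for cell health wrong by resting it on CXCL10. I know that in THP-1 cells lipofected with this RNA and the G-ended oligonucleotide imDNA, CXCL10 keeps coming out while global translation and viability fall. Why it escapes is unknown, but it means that a normal chemokine value cannot reassure me.

What would that problem look like here? Interferon protein would fall while its mRNA stayed, and I would expect the viability assay to suffer. I would then need a puromycin pulse to measure translation directly.

In the supposed result, though, message and protein both fall to a third. The loss of mRNA is enough to account for the loss of protein, so there is no gap for a translational block to explain. Health has also been measured separately, by MTT, and it is normal.

The ordinary reading stands, and I see no need for puromycin blots or gradients. I will write that the oligonucleotide lowers interferon mRNA, and that we should look first at signalling, transcription or mRNA stability.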